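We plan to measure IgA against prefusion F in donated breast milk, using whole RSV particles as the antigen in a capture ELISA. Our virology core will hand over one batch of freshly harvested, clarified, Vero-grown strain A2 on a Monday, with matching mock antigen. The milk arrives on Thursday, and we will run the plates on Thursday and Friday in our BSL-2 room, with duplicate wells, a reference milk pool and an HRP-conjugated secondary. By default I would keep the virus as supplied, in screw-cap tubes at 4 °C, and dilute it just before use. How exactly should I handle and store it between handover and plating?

Let's start with what makes a well turn colour: IgA bound to anything on the captured material. We want that to reflect prefusion F, so we need the protein to hold its shape until Friday.

Our mock antigen covers binding to Vero components and nonspecific sticking of milk. Duplicates cover pipetting, and one batch removes harvest variation. None of these tells us the conformation of F. Prefusion F is metastable and flips irreversibly to the postfusion form, and RSV in ordinary medium deteriorates even in the fridge. We cannot put a firm number on the loss over three or four days, but we cannot assume it is small. The plates would still develop, because postfusion F, G and other viral proteins also bind IgA. Our reference pool could look respectable while donors with mainly prefusion-specific antibodies read falsely low.

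Would freezing be worse? Slow or repeated freezing in plain medium damages RSV, but a single rapid freeze with sucrose is a standard way to preserve it. It also gives Thursday's and Friday's plates the same antigen history. Fixation or heat inactivation could alter the very epitopes we need, and our BSL-2 room makes them unnecessary.

So the fridge carries a real risk of silently losing our target, and we should freeze on Monday. We keep the harvest on ice, mix in buffered sucrose to about 20 to 25%, snap-freeze single-use screw-cap aliquots in dry ice and ethanol, and store them at −80 °C, treating the mock identically. Each day we thaw an aliquot quickly, move it to ice as it melts, dilute and plate promptly, and never refreeze it.

We should include a prefusion-specific monoclonal such as D25, with its appropriate secondary, to confirm that the epitope survived. Since even fresh particles display other antigens, we should call the signal prefusion F IgA only to the extent that soluble stabilized prefusion F competes it away.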